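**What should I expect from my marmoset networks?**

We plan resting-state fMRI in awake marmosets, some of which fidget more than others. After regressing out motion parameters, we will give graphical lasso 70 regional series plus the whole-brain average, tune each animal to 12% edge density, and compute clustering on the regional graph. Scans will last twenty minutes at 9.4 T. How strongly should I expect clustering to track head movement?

**Best answer**

Look at how your whole-brain average enters the analysis. It is an unwanted signal that you are asking a penalised model to account for.

Ordinary regression subtracts the whole fitted contribution of such a signal. A model that rewards having few connections has no obligation to do so. It may shrink the links to that variable and leave its influence among the others, although this explanation is unproven.

Your 71st series could therefore be doing nothing, and you might read differences in fidgeting as differences in brain organisation. I suspect that clustering will track movement about as strongly as it would without that series, but I can't give you a sign or size.

In human scans, on limited evidence, an extra global node leaves the relationship between motion and graph metrics unchanged, whereas regressing the signal out beforehand weakens it. Graphical lasso alone is motion-sensitive at about 5–25% density and largely insensitive only above that. Marmosets need their own check. Fit each regional series on an intercept and the global signal, and pass the residuals to graphical lasso. Build regions-only and extra-node versions too, at matched densities from 2% to 50%, and correlate clustering with mean framewise displacement in each. If the human pattern carries over, only the residual version should improve at 12%.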